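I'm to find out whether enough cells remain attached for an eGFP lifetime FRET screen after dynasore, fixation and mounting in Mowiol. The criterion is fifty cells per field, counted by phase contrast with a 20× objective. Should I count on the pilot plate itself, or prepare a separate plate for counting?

Bleaching would be the obvious concern, but gentle transmitted light is all these counts need.

I do notice a drug going into an optical assay. That misleads when its signal is included in the quantity measured, as when breakdown products absorb at S-nitrosoglutathione's wavelength and make a finished reaction look incomplete. Dynasore's fluorescence can survive processing and cut apparent eGFP lifetime from about 2.0 to 0.7 ns, faking FRET despite matched references. Interpreting lifetimes would require blanks and acceptor anisotropy.

My quantity, though, is the number of outlines in transmitted light. The mountant may well fluoresce, but that cannot add or remove a cell. I'll use the pilot plate, count several fields per well, and compare the average with fifty.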